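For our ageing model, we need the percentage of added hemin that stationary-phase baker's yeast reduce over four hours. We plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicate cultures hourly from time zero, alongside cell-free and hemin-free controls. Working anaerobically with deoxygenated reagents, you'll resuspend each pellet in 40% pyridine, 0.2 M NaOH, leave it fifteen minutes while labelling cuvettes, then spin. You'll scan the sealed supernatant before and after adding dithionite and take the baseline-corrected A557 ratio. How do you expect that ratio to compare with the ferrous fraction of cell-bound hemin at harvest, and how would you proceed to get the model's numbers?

The ratio reports the ferrous fraction at harvest only if the iron keeps its oxidation state until the first scan. Pyridine and NaOH release haem, the ferrous bis-pyridine complex absorbs sharply at 557 nm, and dithionite gives the fully reduced reference. Anaerobic handling limits reoxidation, and the hemin-free control accounts for endogenous haem.

Reduction after harvest is harder to dismiss. The extraction also releases millimolar intracellular glutathione and exposes protein thiols, which become thiolates in alkali. Pyridine coordination makes ferric haem easier to reduce, so it spends fifteen minutes with a probable large excess of reductant and no oxygen to reverse the reaction. The cell-free control lacks these reductants. A high time-zero value could expose the problem, but subtracting it cannot recover a signal that is already near its ceiling. Working faster would not ensure preservation either, since reduction starts on mixing.

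There is also the denominator. Even a faithful pellet ratio describes only bound haem, whereas the model needs ferrous haem in cells and medium divided by hemin added. Multiplying an inflated ratio by bound haem would largely measure binding.

I therefore expect the ratio to overestimate the ferrous fraction, possibly approaching one whatever the yeast did, although the extent depends on rates I can only guess. I would instead take hourly spectra of intact suspensions in sealed anaerobic cuvettes in PBS, using an integrating sphere, subtract the hemin-free spectra, and fit ferric and ferrous references prepared with matching cell densities. That gives net ferrous haem as a percentage of the 5 µM added, with pyridine extraction kept for total bound haem only. Because scattering and haem ligation could distort the fit, I would confirm that it recovers known ferric and ferrous mixtures before giving the model any numbers.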